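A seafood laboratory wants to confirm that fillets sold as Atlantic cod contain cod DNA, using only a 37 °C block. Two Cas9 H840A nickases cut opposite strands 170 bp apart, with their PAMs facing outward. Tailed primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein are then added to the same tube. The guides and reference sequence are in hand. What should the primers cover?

Give each primer a 3′ overhang, reaching past the exposed flap toward the other site, whose own predicted melting temperature (Tm) exceeds 50 °C. This follows from how the copies arise.

Primer A binds the flap released by the first Cas9, and Klenow extends it. The second Cas9 apparently stays bound, so the copy ends at that protospacer's inner edge. Primer B must now bind this copy, but the sequence matching its flap segment was never made. Therefore:

Bases available for pairing = target-binding bases − flap-binding bases.

A primer with 20 target-binding bases, 16 of them on the flap, keeps just four. Gene 32 protein weakens pairing further, so copying stays linear however good the overall Tm looks.

Build each primer from a 5′ nicking-site tail, the complement of protospacer positions 16 to 1 (1 being farthest from the PAM), and an overhang continuing along that strand. Lengthen the overhang until it alone passes 50 °C by nearest-neighbor calculation, usually at 15–25 bases. The flap segment needs little tuning.

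The blockage is inferred and the threshold empirical, so try several overhang lengths if you change enzymes or temperature.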